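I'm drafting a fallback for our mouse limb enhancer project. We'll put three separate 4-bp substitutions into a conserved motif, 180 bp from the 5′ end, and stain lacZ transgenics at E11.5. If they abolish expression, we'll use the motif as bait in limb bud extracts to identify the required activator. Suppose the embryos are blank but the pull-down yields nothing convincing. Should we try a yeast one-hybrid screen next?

Either search assumes that failure after damaging a part means that the part supplied something indispensable. But a faulty part left in place can also stop its neighbors from working, and different faults can have that same effect.

Your substitutions might each distort a local protein complex and thereby disable the whole enhancer. Blank limbs would then send you hunting for a required activator that may not exist. An empty pull-down wouldn't establish this, and the mechanism remains a proposal. Still, a conserved limb enhancer can tolerate removal of a site at which several substitutions silence it.

So my next step would be truncation. Cut about 230 and 300 bp from the 5′ end, and run both beside the full-length enhancer and your substitutions. Score the fraction of transgenics expressing, and where and how strongly. If truncation also reduces staining, the screen has better support, although you will have removed other sites too.

If appreciable, correctly placed staining survives, invert 50–80 bp around the motif, with and without a substitution. Activity in both would point to context-dependent disruption, though nobody knows how often such rescue occurs.

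Don't abandon the activator yet, least of all if the inverted mutant stays blank, because the truncation may have removed an opposing repressor as well. Mutate neighboring sites alone and with your original substitution. If expression rises or returns, keep looking for the activator, and include the neighboring site in your bait.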